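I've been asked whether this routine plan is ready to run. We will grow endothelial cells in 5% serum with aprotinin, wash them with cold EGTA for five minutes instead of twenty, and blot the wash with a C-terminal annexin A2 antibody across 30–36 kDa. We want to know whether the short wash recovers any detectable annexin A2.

One inhibitor and a single endpoint make me pause, because a second route can carry on whatever the first was doing. Bacteria lacking one acid receptor can still flee acid using another. In cultures like ours, plasmin and a chymotrypsin-like activity, probably from serum, each clip annexin A2 to about 33 kDa, so preserving it takes chymostatin plus α2-antiplasmin.

That clipping may well happen here, but it could mislead me only if I needed intact protein or wanted to identify the protease. The cuts remove the N-terminal end, and our antibody recognises the other. Clipped or whole, a band answers yes. I'll run the plan as written and count any annexin A2 band in that range.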